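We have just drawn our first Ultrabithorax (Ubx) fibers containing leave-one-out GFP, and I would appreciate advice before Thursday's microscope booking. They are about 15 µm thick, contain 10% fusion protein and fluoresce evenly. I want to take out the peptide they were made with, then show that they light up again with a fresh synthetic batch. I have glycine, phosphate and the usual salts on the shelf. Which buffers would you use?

Most people would reach for plain glycine, but the fibers may then never relight. The emptied pocket's negative residues apparently latch onto positive Ubx, excluding new peptide. Put 1.25 M NaCl in both your strip (100 mM glycine-HCl, pH 2.0) and your three refolding washes (100 mM sodium phosphate, pH 8.0) to screen those charges. Stay within 1.0–1.25 M, since 0.5 M is too weak and 1.5 M leaves background that hides the response. Evidence for this range is limited, so compare stripped fibers after a night with and without 120 µM peptide.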